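What does a quality filter throw away?

Mobile DNA elements called SVAs sometimes carry neighbouring sequence to new genomic sites. Counting only passengers above a minimum length makes mapping easier, but misses real ones that are tiny, so the events seem rarer than they are.

In metabolite mass spectrometry, an intensity threshold can retain a compound's main ion while deleting the weaker relatives needed to deduce its mass. In each case, being easy to recognise has become a condition of being counted.

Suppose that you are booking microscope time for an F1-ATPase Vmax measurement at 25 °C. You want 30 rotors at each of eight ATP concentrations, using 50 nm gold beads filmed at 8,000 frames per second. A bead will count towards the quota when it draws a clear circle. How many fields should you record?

This quota also counts only the obvious cases, and collecting more preserves their bias. Rotors with blob-like tracks are our short segments and weak ions, and may be the majority. Circles can also run slow, so you could book extra days and still obtain a Vmax about 20% low, with an unremarkable Km and fit. Base the booking on a pilot:

1. Track all beads, with and without ATP, removing pairs and jumping tracks.
2. Compute the power spectrum of x + iy, with forward power F and reverse power R.
3. Above drift frequencies, require sum(F − R)/sum(F + R) to reach 0.15, tightening until almost no controls pass.
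4. Take speeds from the centre of a Gaussian fitted to F − R, because angle tracking undercounts noisy turns.
5. Divide 30 by the accepted rotors per field to estimate the fields needed at each concentration.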